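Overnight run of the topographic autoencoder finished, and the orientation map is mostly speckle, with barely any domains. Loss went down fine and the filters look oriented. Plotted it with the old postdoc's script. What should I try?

Check the plotting before retraining. Tile the filters in the grid order the loss uses, and see whether neighbors look alike.

1. If they do, check the script's sheet dimensions, reshape order and angle calculation. It needs a cyclic colormap spanning 180°, and any averaging should use doubled angles. If it places units at their receptive field centers, the speckle may be real, since without smooth retinotopy a grid's domains can vanish in visual space.
2. If they don't, the topographic penalty is probably too weak, since reconstruction alone can lower the loss. Log the terms separately and try short runs at 3, 10 and 30 times the weight, keeping decoder norms fixed so rescaling can't dodge the penalty.
3. If that changes nothing, confirm that the penalty produces gradients and pools overlapping 2D neighborhoods, then widen them, say from 3×3 to 5×5.

Save maps every few epochs so you can stop bad runs early.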